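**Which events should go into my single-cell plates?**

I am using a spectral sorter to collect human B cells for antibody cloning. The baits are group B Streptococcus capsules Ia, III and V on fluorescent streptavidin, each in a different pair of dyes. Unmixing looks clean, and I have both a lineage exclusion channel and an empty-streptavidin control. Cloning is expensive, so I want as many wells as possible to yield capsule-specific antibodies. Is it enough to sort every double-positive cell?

**Best answer**

No. These sialylated capsules also attach to some B cells, apparently through Siglecs. That is real sugar binding, so unmixing, lineage exclusion, decoys and double labelling all let it through, and you could clone irrelevant antibodies.

Incubate with unlabelled anti-Siglec-9 at 10 µg/mL before adding baits. Then sort cells showing exactly one serotype's two dyes and no other bait dye. Plate remaining multi-serotype binders separately, as some may be genuine.

Support for this block is thin, so compare blocked and unblocked aliquots first. Multi-serotype binding should drop while single-serotype populations persist.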